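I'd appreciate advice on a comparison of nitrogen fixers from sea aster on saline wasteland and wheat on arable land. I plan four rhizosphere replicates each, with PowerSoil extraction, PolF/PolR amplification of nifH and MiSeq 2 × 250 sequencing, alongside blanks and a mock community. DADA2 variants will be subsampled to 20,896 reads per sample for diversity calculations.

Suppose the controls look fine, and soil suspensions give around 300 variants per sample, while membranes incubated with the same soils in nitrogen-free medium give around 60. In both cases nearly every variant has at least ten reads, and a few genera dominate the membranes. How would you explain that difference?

Consider what a nitrogen fixer experiences in each preparation. In the soil suspension, it only has to be present and yield amplifiable DNA. It counts whether it is active, dormant or recently dead. On a membrane in nitrogen-free medium, it loses its root and its usual neighbours, and meets a new carbon supply, salinity and oxygen level. Over the first hours it draws down its nitrogen reserves, and it must then make nitrogenase, protect it from oxygen and grow in place. Cells suited to those conditions multiply, while the others stall. An advantage of ten doublings gives roughly a thousandfold enrichment, enough for a few genera to take over.

Shallow sequencing could conceivably miss variants and distort the comparison. However, 20,896 reads give an average of about 70 reads per variant in suspensions and 350 on membranes, and nearly every variant has at least ten. A variant expected at ten reads is missed by chance far less than once in a thousand samples. DADA2 discards singletons, so extremely rare types may go unreported, but inadequate depth would leave many variants with just a few reads. To close the gap, the membranes would need about 240 further variants at meaningful abundance, which these counts do not allow.

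Primer bias could also exclude some lineages, but both preparations use the same primers, and the satisfactory mock community and blanks argue against a technical fivefold difference.

The best explanation is selective enrichment. The suspensions sample the broad pool of nifH carriers, while the membranes are dominated by the subset that colonises and grows well in that medium. The other variants have been left behind or diluted below detection. The suspensions are therefore the right basis for comparing sea aster and wheat diversity, while the membranes identify readily enriched candidates, which need not be the most active fixers in the field.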